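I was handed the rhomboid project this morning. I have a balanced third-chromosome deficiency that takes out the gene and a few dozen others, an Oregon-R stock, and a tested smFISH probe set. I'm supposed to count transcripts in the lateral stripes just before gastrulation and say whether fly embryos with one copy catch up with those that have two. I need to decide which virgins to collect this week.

Ordinarily I'd collect deficiency virgins and compare their embryos with Oregon-R, but then the mothers would differ too. Eggs from females short of so many genes could boost rhomboid, zygotic though it is, and I might mistake partial catching up for complete.

So I'll collect both kinds and cross both ways. My real estimate will come from deficiency males on Oregon-R females, against pure Oregon-R. With R as the one-copy mean over the two-copy mean, recovery is 2R − 1. If the directions disagree, I'll show both and believe the paternal one.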